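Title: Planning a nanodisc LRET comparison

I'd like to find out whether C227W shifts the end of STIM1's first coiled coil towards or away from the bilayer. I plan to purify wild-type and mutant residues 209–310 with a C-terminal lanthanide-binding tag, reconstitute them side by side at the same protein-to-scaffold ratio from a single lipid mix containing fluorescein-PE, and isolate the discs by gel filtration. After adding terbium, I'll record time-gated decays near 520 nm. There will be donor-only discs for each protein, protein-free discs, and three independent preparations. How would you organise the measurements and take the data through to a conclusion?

A shorter sensitised-emission lifetime in C227W would put the tag closer to the bilayer, and a longer one would put it farther away. Measure each preparation's wild-type and mutant discs together, in alternating order, with identical terbium concentrations and gating. Use protein-free discs for background, and record donor-only lifetimes at terbium's 545 nm peak. Fit the decays consistently, inspect the residuals, and calculate efficiency as E = 1 − τDA/τD using each protein's own donor-only value.

Could having acceptors spread through the membrane create a false difference? Transfer does depend on their density and on disc size, but both proteins share the lipid mix, scaffold ratio and gel filtration step. The donor-only discs account for changes in the tag's own lifetime, and terbium's unpolarised emission keeps orientation effects small. The geometry therefore complicates absolute distances without biasing the direction of change.

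Report the three paired differences with their mean and confidence interval. Consistently higher efficiency means C227W moves the coil's end towards the bilayer, lower efficiency means away, and a difference within the scatter means no resolved shift.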